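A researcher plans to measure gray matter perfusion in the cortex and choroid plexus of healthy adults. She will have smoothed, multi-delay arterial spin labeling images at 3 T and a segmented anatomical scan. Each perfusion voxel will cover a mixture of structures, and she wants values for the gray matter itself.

Which fractions should she fit? She should regress each delay's difference signal on gray matter, white matter and cerebrospinal fluid (CSF) fractions over 5 × 5 in-plane kernels, taking perfusion from the gray matter coefficient.

Why aren't two tissues enough? They absorb any signal in CSF spaces. Including CSF lowers estimates beside fluid even at routine delays, shifting cortex roughly 10% and plexus roughly 30%.

Does the CSF coefficient measure blood–CSF exchange? No, it peaks much too soon, probably from arterial signal. She should fit it and interpret only the tissue coefficients.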